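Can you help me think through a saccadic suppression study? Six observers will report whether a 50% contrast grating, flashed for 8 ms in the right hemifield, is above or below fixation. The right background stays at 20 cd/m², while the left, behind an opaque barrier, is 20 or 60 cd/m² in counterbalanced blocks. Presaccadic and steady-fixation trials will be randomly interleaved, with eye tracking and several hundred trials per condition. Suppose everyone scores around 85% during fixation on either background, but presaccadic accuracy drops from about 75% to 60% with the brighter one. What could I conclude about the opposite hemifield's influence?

If your conclusion turned out wrong despite clean controls, I'd first suspect that fixation trials had been unable to reveal a general luminance effect. That would require a ceiling, but 85% is on the responsive part of a two-choice psychometric function. Falling from 75% to 60% means losing roughly 60% of d′, and the same proportional loss would take fixation from 85% to about 65%. For 85% to be a lapse-limited ceiling, all six observers would have to guess on about 30% of trials, which is implausible. The unchanged fixation scores also argue against scattered light, pupil size or adaptation causing a general loss of visibility.

The step that fixation trials can't see is the saccade itself. Suppression deepens steeply over the last few tens of milliseconds before onset, so if the brighter background shortened latencies, flashes could fall closer to the movement. You would probably need a consistent shift of a few tens of milliseconds, which seems unlikely from a threefold change in a steady background. Your eye records let you compare matched flash-to-saccade intervals and confirm that each flash ended before the eye moved.

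The movement could also sweep the brighter field across the retina just after the flash, producing backward masking. How much that matters depends on saccade direction and distance from the barrier, particularly whether the retina that received the grating ends up viewing the left field. This would still be a saccade-dependent influence, but it limits what you can say about its origin.

You could conclude that higher luminance in the opposite hemifield strengthens presaccadic suppression, with no detectable effect during fixation and with the grating's local background unchanged. Report it as the background-by-condition interaction in d′ at matched timing. The result alone wouldn't identify the neural site or separate corollary discharge from visual masking.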